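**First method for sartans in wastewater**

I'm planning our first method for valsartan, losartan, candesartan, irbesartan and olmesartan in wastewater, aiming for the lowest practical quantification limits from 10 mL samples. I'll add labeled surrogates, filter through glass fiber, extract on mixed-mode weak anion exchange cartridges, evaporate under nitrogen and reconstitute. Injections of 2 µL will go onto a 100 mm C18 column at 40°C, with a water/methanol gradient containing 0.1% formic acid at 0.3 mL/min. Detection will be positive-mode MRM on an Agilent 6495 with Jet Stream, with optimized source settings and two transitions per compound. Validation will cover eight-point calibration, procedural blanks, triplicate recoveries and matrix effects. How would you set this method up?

Following the analyte through the method shows where sensitivity could be lost. At 10 ng/L, our 10 mL contains 100 pg. If we reconstitute in about 200 µL, each injection delivers roughly 1 pg, which should be measurable on this instrument. Wastewater concentrations are often much higher, so routine detection looks comfortable.

Could the cartridge fill up? The sample carries roughly 50 to 100 microequivalents of inorganic anions, against a few tens on a small cartridge. However, sartans also bind to the hydrophobic backbone, and a milligram or so of organic matter is modest beside perhaps 60 mg of sorbent. The recovery tests would expose breakthrough or filter losses, and these compounds are too involatile to disappear under nitrogen.

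Injecting only about 1% of the extract looks wasteful, but a larger injection also brings more matrix, so the gain may be limited. Two microlitres into a column holding roughly 200 µL also protects the peak shape of early-eluting olmesartan.

That leaves ionization. Formic acid at 0.1% is roughly 26 mM, whereas 1 pg in a 30 µL peak is below 0.1 nM. The additive therefore dominates the droplet chemistry, and tuning the source only finds the best response within that chemistry. Formic acid will protonate sartans, but acidity in solution doesn't guarantee the best yield of gas-phase ions. Submillimolar ammonium fluoride carries far less additive and can improve response in heated electrospray, even in positive mode. Our validation could pass without revealing that unused sensitivity.

I'm fairly confident the method will work, with the remaining risk being higher quantification limits than necessary. Before validation, I would make one comparison, running spiked wastewater extracts with roughly 0.5 mM ammonium fluoride in place of formic acid and allowing for shifted retention. The gain is uncertain, so we would switch only if signal-to-noise improves for the weakest compounds.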